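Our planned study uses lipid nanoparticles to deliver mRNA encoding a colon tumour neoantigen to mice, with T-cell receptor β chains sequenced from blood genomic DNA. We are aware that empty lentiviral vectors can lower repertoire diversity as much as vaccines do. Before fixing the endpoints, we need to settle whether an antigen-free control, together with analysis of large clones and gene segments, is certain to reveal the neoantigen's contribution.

A quick comparison with baseline would assign the neoantigen any change caused by its carrier. A matched control guards against that error, but it cannot guarantee that our endpoints will separate the groups. Large clonotypes and individual β-chain J segments do so in bulk blood RNA from female C57BL/6 mice given non-integrating, VSV-G-pseudotyped lentivector intramuscularly. With nanoparticles and DNA libraries, they are worth trying.

We will therefore first sequence a few mice each given vaccine, buffer or particles carrying non-coding RNA, at baseline and day twelve. Particle production, dose, route and schedule will match, as will DNA input and downsampled depth. From clonotype frequencies p, we will obtain D = exp(−Σ p ln p) and each animal's log10(D_after/D_before).

A decrease unique to vaccine will support an antigen effect, and a decrease with buffer will prompt inspection of handling and library preparation. A decrease shared by both particle groups will shift the analysis to the summed share of clonotypes above 1% and to individual β-chain segments. We will claim for the neoantigen only differences from the antigen-free particles.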